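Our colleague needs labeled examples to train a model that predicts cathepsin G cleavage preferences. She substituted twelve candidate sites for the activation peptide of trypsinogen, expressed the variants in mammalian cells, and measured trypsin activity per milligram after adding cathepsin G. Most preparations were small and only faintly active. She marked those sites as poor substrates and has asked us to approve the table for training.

The labels are not ready, because the model could learn scaffold failures as cleavage preferences. Deleting trypsinogen's acidic propeptide can depress both yield and activatable enzyme per milligram, making good sites score badly. She should reinstate the whole propeptide ahead of each site, leaving the cut exactly at the mature N-terminus. She should then assay these beside the originals, logging yield and specific activity separately, since the benefit is not established for cathepsin G. Any site that recovers was mislabeled. Training should wait for scores from the rebuilt constructs.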